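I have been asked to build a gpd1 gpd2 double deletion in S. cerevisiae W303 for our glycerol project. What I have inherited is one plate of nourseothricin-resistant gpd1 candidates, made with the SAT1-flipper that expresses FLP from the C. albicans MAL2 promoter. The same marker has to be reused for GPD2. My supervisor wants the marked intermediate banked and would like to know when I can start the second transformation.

The date depends on getting verified cells with the cassette still in them. My reflex would be selective overnights, but this construct supports poor growth of S. cerevisiae in liquid nourseothricin. I could end up discarding correct candidates. Could I just leave out the drug? MAL2 is leaky in this yeast, even in glucose, so I might bank a partly excised population. Ongoing excision may explain the broth problem too, though that is untested. Selective agar supports growth, so I will do all the expansion there.

First I will streak the candidates and their parent on YPD with 10 or 75 µg/mL nourseothricin, keeping a dose that blocks the parent and lets the candidates thrive. I cannot assume our natMX plates at 100 µg/mL will do. Colonies should take two to three days at 28–30 °C.

Next I will spread one colony of each into a 2 × 2 cm patch on fresh selective agar and allow a day or two, judging by eye since that timing is only a guide. Some cells go straight into 15% glycerol at −80 °C and some into water for DNA. If I need more, I will add patches. Any thawed stock goes back onto drug plates.

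I will amplify both junctions, and because a mixture would pass, I will also use flanking primers to look for the shorter excised product. Plating equal volumes with and without drug gives me retention, as selective colonies divided by plain YPD colonies.

Only then will I remove the marker, with a night in drug-free YP-maltose at 28 °C and three days on YP-maltose agar. I will streak colonies on YPD with and without 10 µg/mL nourseothricin and confirm the sensitive ones by PCR.

I will tell my supervisor to expect the GPD2 transformation in roughly two weeks.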